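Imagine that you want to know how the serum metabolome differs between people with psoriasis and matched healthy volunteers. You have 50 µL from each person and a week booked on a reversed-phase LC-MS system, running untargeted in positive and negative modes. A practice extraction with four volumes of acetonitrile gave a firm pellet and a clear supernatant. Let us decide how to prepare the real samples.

A clear supernatant tells you that protein came down, but not what went with it. Bound metabolites may be in that pellet. Before precipitating, vortex each sample with 5.6 µL of 10% formic acid, making it 1% by volume. After a short, fixed pause on ice, add 220 µL of cold acetonitrile. This tends to strengthen both polarities, while precision improves mostly in positive mode. Remember the dose and the order, because weaker acid underperforms and acid added after extraction comes too late. Support is still thin, so verify the gain on replicates of one pool.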